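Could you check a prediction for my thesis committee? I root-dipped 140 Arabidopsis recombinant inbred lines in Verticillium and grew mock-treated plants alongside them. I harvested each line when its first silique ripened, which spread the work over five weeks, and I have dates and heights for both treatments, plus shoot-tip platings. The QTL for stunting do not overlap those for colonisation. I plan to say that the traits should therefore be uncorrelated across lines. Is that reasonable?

Your five-week harvest shows that these lines develop at very different speeds, and that can connect traits whose QTL are separate. In Arabidopsis with Verticillium, slow lines can be both more stunted and less colonised. My provisional prediction would be a weak positive correlation, around 0.3, between retained height and colonisation, with the healthiest-looking lines tending to hold the most fungus.

The evidence for that direction is narrow, so work it out for your own cross. For each line, take D as days to maturity in the mock plants, because infection hurries slow lines along. Let H be mean inoculated height over mean mock height, and C the percentage of tips yielding fungus. The correlation expected through development alone is r(H,D) × r(C,D), which is positive if both terms are negative.

Compare this product with the observed r(H,C). To see what remains, subtract the product from r(H,C), divide by √[(1 − r(H,D)²)(1 − r(C,D)²)], and bootstrap lines for an interval. A value near zero means timing could explain the association, without proving that it causes it.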